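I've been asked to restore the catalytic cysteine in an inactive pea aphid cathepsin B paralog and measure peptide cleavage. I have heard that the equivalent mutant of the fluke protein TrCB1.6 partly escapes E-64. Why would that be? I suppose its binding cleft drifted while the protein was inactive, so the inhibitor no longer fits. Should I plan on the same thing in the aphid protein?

My drifting cleft is only a guess, because the reason for the resistance is unknown. The effect itself is solid: restored TrCB1.6 keeps around a third of its activity in 100 µM E-64. Its failure to label with DCG-04 doesn't prove poor binding either, since the mutant is unstable and the protein may simply be lost.

Resistance isn't established beyond that paralog, so I need a design that works either way. I'll put the aphid mutant and its inactive parent through identical pepsin processing, include a pepsin-only mock, and sample early. If activity fades on standing, I'll first try reading it immediately. E-64 gets a separate titration, from 0.01 to 100 µM, with inhibitor and vehicle samples both held for 15 minutes.

If the parent cleaves substrate, I'll purify fresh material. If only the mutant does, I'll call the activity restored and report whatever E-64 sensitivity it has as a separate property.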